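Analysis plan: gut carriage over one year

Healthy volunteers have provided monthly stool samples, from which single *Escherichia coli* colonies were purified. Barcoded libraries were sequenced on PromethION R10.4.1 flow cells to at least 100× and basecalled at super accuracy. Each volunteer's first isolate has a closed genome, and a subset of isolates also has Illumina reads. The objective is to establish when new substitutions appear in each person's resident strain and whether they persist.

Reads will be mapped to each volunteer's baseline genome. Both Clair3 and PACU will nominate sites, because `--haploid_precise` can reject true substitutions as heterozygous at every visit, leaving nothing to recheck. Heterozygous calls will not be admitted wholesale, as false gains would outnumber recoveries. Every nominated site will be recounted at every time point, with N recorded where either strand lacks a clear majority. Uniquely aligned repeats with typical coverage will remain eligible. The Illumina subset will test mapping against assembly, and polished assemblies will be consulted for uncertain groupings.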